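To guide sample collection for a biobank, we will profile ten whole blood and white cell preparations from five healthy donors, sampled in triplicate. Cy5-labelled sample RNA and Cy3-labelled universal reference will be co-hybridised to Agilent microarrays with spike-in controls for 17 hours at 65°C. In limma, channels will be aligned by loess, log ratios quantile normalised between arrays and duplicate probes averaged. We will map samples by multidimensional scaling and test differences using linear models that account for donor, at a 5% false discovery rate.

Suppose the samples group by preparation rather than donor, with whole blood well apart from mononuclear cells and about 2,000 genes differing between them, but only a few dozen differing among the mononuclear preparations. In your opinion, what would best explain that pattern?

A neutrophil in stabilised whole blood is lysed promptly and contributes its RNA. During mononuclear separation, the same cell sediments with the red cells and is discarded. Granulocytes make up roughly half to two thirds of leukocytes, and reticulocytes supply abundant globin and other erythroid transcripts, so removing both changes the RNA pool substantially in every donor.

A monocyte, meanwhile, remains alive through perhaps an hour or two of waiting, spinning and washing, and can induce FOS, JUN and inflammatory transcripts. A response shared by all mononuclear preparations would be invisible in comparisons among them. With prompt processing, however, it would affect roughly tens to a few hundred genes, well short of explaining 2,000.

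Quantile normalisation could also distort samples whose true distributions differ, as those of globin-rich blood and purified cells may. However, it preserves the order of log ratios within each array, whereas granulocyte and erythroid genes should change rank dramatically. It may compress fold changes and shift borderline calls, but is unlikely to create this separation or hide large differences among similar mononuclear samples.

The best explanation is therefore cell composition. Whole blood contains granulocyte and reticulocyte RNA that mononuclear preparations largely lack, while the mononuclear methods recover much the same cells, leaving small differences in purity and handling. Higher FCGR3B, CSF3R, ALAS2 and globin signals in whole blood would confirm this. The biobank should choose the fraction containing the cells of interest, standardise processing time and avoid treating whole blood and mononuclear samples as interchangeable.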